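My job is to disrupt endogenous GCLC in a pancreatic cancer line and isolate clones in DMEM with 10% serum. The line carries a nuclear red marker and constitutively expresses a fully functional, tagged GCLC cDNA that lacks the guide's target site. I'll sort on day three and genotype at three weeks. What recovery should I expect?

At first sight, I'm deleting the source of a vital metabolite with nothing in the medium to cover it. That can eliminate exactly the clones one wants. Pancreatic cells with no GCLC can die mainly by apoptosis, beyond the help of vitamin E, and may need fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol to form colonies. Experience is mixed, so with a true null I'd check that dependence.

But all of this requires glutathione synthesis to stop, and mine won't. Cas9 cannot cut the cDNA, so cells that lose every endogenous copy still have working enzyme.

I expect roughly the line's usual cloning efficiency, with the knockout fraction set by the guide. I'll use ordinary medium, and genotype with intronic primers so that I read only the endogenous locus.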